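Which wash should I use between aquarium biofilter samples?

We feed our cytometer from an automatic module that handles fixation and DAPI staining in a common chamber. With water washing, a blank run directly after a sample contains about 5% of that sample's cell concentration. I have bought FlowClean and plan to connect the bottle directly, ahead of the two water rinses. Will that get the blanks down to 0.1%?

A DAPI fingerprint reflects whatever the cells encounter during staining, including anything left from the wash. FlowClean contains detergent and a protease, which probably persist in droplets after two rinses. Both the undiluted product and a 10% solution can change the pattern, and connecting the bottle directly would clear scarcely more cells than water does.

Use 1% instead: add 2.5 mL to 247.5 mL ultrapure water. After each measurement, flush every surface the sample touches, including the line to the cytometer, then flush twice with ultrapure water.

You should not expect 0.1%. Something like 1–4% is realistic, and some organisms hardly improve over water. Measure yours over roughly ten sample and blank pairs, staining the blanks too and expressing each blank's cell concentration as a percentage of the preceding sample's.

Experience with this wash is limited, and sticky biofilter material may behave differently. Check that your DAPI versus forward-scatter plots agree with water-only washing and manual staining, within replicate variation. Cleaner blanks alone cannot show that the cells are unharmed.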